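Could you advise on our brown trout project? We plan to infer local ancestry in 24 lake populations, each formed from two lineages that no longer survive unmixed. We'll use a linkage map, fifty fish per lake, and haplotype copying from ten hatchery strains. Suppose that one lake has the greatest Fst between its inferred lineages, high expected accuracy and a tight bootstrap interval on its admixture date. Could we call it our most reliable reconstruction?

All three signs would come from one model, which views the lineages through borrowed references. If references don't discriminate between the originals, a model can be wrong in a consistent way, and its own measures of certainty needn't reveal that.

Your hatchery strains might each be about equally related to both of that lake's lineages. You could then be showcasing tracts that are less accurate than reported, with a precise but mistaken date.

In human populations, divergence between inferred sources can have virtually no bearing on expected accuracy, probably because resolution depends on the donors. A statistic called Rst is a modestly better indicator, and helps pick out overconfident fits. The evidence comes from a single method, so for trout treat this as a reason to check.

For every lake, estimate Fst from each reconstructed lineage to each strain. Square the difference between a strain's two values, divide by their average, and take the mean over the ten strains. That is Rst. If your favoured lake ranks low, look at whether the same strain is nearest to both lineages, and obtain an independent date. Before calling it reliable, also simulate admixture with the true sources withheld from the donors, which should show how far expected accuracy overstates the real thing.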